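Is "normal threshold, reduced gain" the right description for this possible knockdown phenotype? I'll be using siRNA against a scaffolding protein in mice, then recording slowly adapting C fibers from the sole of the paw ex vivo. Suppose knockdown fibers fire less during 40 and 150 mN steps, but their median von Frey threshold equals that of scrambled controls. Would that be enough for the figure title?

It would support only the reduced firing. Mouse fibers can lose spikes while group filament medians coincide, but filaments sample so few forces that different thresholds can yield one median. That coarseness, plus a small amount of recording evidence, is the basis for my objection.

Get thresholds from a smooth, feedback-controlled ramp instead, taking the first-spike force as a flat 0.8 mm probe goes from 0 to 100 mN in 10 seconds. Title the figure "Knockdown reduces firing," and add "normal threshold" only once the confidence interval for the ramp difference rules out a biologically important change.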